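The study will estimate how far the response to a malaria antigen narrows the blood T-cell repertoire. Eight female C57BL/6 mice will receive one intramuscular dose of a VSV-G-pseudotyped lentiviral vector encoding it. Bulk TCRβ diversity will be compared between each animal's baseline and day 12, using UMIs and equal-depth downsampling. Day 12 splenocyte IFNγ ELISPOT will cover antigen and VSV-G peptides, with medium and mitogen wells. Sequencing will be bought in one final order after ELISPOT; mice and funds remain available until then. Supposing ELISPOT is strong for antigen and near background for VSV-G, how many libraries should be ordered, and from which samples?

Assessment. Eight mice sampled twice would give sixteen libraries, which is enough to describe a change after injection. Pairing accommodates each animal's private repertoire, while UMIs and equal-depth downsampling limit amplification and sampling artefacts. Day 12 falls reasonably near the expected effector peak. Neither measurement nor timing gives cause to enlarge the order.

Attributing the change to the malaria antigen is harder. A strong antigen ELISPOT beside a quiet VSV-G result appears to show that the vehicle contributed nothing, but VSV-G is only one component of the inoculum. Lentiviral particles also deliver Gag and Pol proteins, and preparations commonly carry producer-cell and serum proteins, all foreign to a mouse. None is represented in the peptide wells. ELISPOT also counts only splenic cells that release IFNγ on stimulation, whereas bulk blood TCRβ diversity reflects every expanded clone, whatever its specificity or cytokine. The medium and mitogen wells validate the assay without widening its coverage.

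Innate responses to the particles and the baseline bleed could also shift the balance of circulating naive and memory cells. Much of that should have settled by day 12, but expansion against untested proteins would be near its height. The sequences alone cannot reliably assign those clones to an antigen, and a baseline sample contains no vector exposure to subtract. The antigen may indeed dominate, yet sixteen libraries would risk overstating its effect by an unknown amount. Since mice and funds remain available, the missing comparison can still be obtained.

The order should be thirty-two libraries, comprising baseline and day 12 blood from the eight immunised mice and from eight matched females given the same vector without the antigen insert. The control preparation should be made identically and matched for particle dose, and the order held until all samples can be processed together. Antigen-attributable narrowing will be the difference between the groups' within-animal changes. The need for this arm is close to certain, even with the supposed ELISPOT result.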